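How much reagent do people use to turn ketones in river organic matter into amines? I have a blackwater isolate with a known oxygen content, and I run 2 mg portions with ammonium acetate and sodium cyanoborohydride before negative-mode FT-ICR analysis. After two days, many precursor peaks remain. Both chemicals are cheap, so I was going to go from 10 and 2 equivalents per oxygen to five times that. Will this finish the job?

Piling on reagent is the usual fix, but it assumes that labeling levels off. Here it can fall, and your increase could roughly halve the nitrogen-containing signal. The evidence is limited and the mechanism unknown, so compare your present dose with fivefold lower and higher ones, alongside replicate reagent-free controls. Use whichever gives the highest nitrogen-containing signal and extracted nitrogen together. Then, if necessary, stir for seven days instead of two. That improves conversion but sacrifices some carbon recovery. Expect precursor peaks to survive anyway, since they can include isomers with no ketone.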